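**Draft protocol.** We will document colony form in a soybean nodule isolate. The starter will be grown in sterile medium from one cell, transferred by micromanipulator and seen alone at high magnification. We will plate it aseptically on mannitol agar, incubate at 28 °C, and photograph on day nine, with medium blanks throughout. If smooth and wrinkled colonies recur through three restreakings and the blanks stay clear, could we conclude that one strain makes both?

**Comments.** Inferring one identity from one colony can fail, because individuals that adhere are easily taken for a single unit. Clustered gene delivery particles likewise register as one large particle in light scattering. Among nodule bacteria, two organisms can persist through streaking, probably stuck together, and imitate dimorphism.

For that to happen, at least two cells must enter the culture. This starter has one observed founder, so all its descendants belong to one lineage, even if they later clump. The conclusion would be sound.

1. Grow and plate the starter as drafted.
2. Restreak both forms three times, photographing their descendants.
3. If both keep recurring, report two colony forms of one strain.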